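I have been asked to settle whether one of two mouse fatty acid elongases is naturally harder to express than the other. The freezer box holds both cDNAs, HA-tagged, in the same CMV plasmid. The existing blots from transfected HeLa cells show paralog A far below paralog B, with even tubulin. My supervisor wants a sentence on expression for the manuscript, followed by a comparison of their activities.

My instinct is that an identical plasmid cancels out. That requires it to affect both coding sequences equally, though, and it may hold A back while hardly limiting B. Nearly the whole gap could come from that pairing. More replicates or a transfection control would leave the pairing untouched, so I need another backbone before I conclude anything.

First, I will read our plasmid's sequence from promoter to start codon and pick a vector that differs there, giving a different 5′ untranslated region (UTR). It can still use CMV. Both cDNAs must move, since B might improve too, and their tags and Kozak sequences must stay as they are.

Second, I will transfect the four combinations side by side, with at least two preparations of each plasmid. A lysate dilution series will show whether I can measure A above background and B below saturation.

Third, I will divide each HA signal by its tubulin signal, calculate R = A/B within each vector, and compare the ratios over independent experiments.

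Fourth, I will interpret them. If R shifts, I report vector dependence. If it approaches one, I cannot call A naturally hard to express. If A stays low, an intrinsic cause gains credibility, and mRNA and turnover measurements become worthwhile.

Fifth, I will assay activity at matched measured protein levels, even if that takes a different vector for each enzyme. I will subtract control-cell background and check specificity with catalytically dead mutants that express normally. Equal abundance need not mean equal activity.

Evidence on the frequency of this effect is thin, and the UTR's role is unproven, so I cannot predict our outcome. For now, the manuscript can name the plasmid and say that A accumulated less than B from it in HeLa cells, which does not establish an intrinsic difference.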